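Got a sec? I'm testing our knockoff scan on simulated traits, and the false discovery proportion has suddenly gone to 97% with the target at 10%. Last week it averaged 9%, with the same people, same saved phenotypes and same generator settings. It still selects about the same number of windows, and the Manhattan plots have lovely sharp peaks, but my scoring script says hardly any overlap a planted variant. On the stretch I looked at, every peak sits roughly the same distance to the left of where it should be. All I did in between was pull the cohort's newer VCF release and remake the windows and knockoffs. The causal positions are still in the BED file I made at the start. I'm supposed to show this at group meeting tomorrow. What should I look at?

Check the genome build first. My bet is that the new VCF uses different coordinates, probably GRCh38, while your BED file is still on GRCh37. The saved phenotypes still track the same causal variants, so the scan finds them, but your script looks for them at their old positions. That would explain sharp peaks with a consistent local offset.

Compare the reference and contig lines in the two VCF headers using bcftools view -h. Chromosome 1 is 249,250,621 bases long in GRCh37 and 248,956,422 in GRCh38. Then look up a few planted variants by rsID in both releases, on different chromosomes. If their positions have moved by the same amounts as the peaks, you have your answer.

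To fix it, rebuild the BED from those IDs in the new VCF, or convert it with UCSC liftOver and the matching chain file. Don't subtract the offset you saw, because it varies along the genome. Check for causal variants that fail to map or are absent from the new release, keep chromosome names consistent, and remember that BED starts are zero-based. Then rescore your existing results, with no need to rerun the scan. The average false discovery proportion should return to around 10% or below.

If the builds and variant positions match, look at the remade windows. Results joined to the old window table by row number, or variant indices looked up in the old VCF, could also shift the peaks. Follow one strong hit from its actual variants through to its reported coordinates, and regenerate that mapping if they disagree.

For tomorrow, plot the corrected causal positions over the peaks and report power alongside the false discovery proportion. If it isn't sorted by tonight, show last week's results, labelled with the release they used.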